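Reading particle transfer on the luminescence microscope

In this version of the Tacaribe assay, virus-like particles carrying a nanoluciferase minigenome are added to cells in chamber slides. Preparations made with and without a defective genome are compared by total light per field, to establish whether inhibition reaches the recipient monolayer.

1. Image untransfected recipients for the main result. Extra nucleoprotein and polymerase brighten images but can hide interference despite reduced minigenome packaging.
2. Gain sensitivity through longer exposures. Confirm that controls outshine samples from polymerase-free producers and dim on dilution, so that brightness reflects input.
3. Add each preparation to helper-transfected chambers too, because masking is documented only under narrow conditions.
4. Within each recipient type, divide light with the defective genome by light without it. A reduction confined to untransfected chambers indicates that helpers conceal the effect.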